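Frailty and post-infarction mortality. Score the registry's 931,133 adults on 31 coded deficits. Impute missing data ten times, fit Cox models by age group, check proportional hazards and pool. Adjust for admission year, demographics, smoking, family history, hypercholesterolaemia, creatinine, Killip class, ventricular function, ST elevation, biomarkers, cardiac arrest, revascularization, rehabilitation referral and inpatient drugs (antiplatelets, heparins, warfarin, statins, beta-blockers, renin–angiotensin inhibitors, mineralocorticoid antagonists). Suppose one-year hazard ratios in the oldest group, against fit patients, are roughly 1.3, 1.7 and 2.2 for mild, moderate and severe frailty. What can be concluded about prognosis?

Let's start with that long adjustment list. Killip class, ventricular function and cardiac arrest overlap, and the drugs are often prescribed together, so could our estimates be unstable? Correlation among those covariates mainly blurs their own coefficients. To destabilize the frailty estimates, they would have to predict frailty almost perfectly, which is unlikely for a score built from 31 varied deficits. Even a fivefold variance inflation would only slightly more than double our standard errors. With probably tens of thousands of deaths in the oldest group, that would leave this gradient clear.

Next, we have adjusted for things frailty may influence, such as revascularization and rehabilitation referral. That would matter if we wanted its total causal effect. For prognosis, it simply means we are comparing patients with similar recorded presentation and care.

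So we can conclude that, among the oldest patients, frailty is a graded predictor of one-year mortality beyond the measured clinical factors and treatments. Mild, moderate and severe frailty carry roughly 30%, 70% and 120% higher hazards than being fit. We would need baseline survival to turn these into absolute risks, and they do not show that treating frailty would lower mortality.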